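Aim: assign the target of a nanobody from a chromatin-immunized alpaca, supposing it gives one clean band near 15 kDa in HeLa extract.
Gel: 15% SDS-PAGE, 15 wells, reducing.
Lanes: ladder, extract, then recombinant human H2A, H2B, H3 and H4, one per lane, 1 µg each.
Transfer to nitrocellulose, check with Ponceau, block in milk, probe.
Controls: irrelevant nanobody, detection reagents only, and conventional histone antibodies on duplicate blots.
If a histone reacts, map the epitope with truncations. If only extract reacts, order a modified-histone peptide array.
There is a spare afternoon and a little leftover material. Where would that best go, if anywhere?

A band near 15 kDa fits a core histone, and the controls cover the usual ways of being fooled. The irrelevant nanobody and detection-only blots would expose nonspecific sticking to basic proteins, while Ponceau and the conventional antibodies would show whether a blank lane simply transferred badly. A microgram of each histone should be plenty.

The branch I am less sure of is the one where only the extract reacts. Extract histones carry modifications that the recombinant ones lack, which is the reasoning behind the array. But they also differ in having company. In the extract lane, H2A and H2B run very close together, with H3 just above, and can overlap on the membrane. In the recombinant lanes, each is alone.

Would that matter after a reducing SDS gel? The complexes certainly come apart, but SDS is largely lost during transfer and washing, and proteins can partly refold on nitrocellulose. Overlapping H2A and H2B could therefore rebuild some dimer surface. This alpaca was immunized with chromatin, and nanobodies often recognize folded surfaces, so an epitope spanning two histones is plausible. It could give one clean extract band and four blank recombinant lanes, exactly the pattern that currently triggers an order for modified peptides. That array would probably come back uninformative.

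I can't say this is likelier than a modification or a histone variant, but it is much cheaper to test. Only six of the fifteen wells are occupied, and the proteins are already in hand.

I would spend the leftovers on mixed lanes in the same gel: H2A with H2B, H3 with H4, and all four together, at 1 µg of each protein. If a mixture reacts while its components do not, I would skip the array and pursue a composite epitope using folded histone complexes. If a single histone reacts, the truncations go ahead. If the mixtures stay blank and the extract still reacts, the array becomes a better-founded next purchase.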